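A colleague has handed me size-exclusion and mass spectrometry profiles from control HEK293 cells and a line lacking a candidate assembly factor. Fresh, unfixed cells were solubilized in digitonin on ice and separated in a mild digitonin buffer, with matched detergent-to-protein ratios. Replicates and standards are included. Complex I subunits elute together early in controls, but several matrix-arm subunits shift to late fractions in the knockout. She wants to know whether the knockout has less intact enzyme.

Late Complex I subunits remind me of a problem with formaldehyde-fixed cells extracted in SDS. In that workflow, anything not covalently linked is released, and complexes facing the matrix can come out as monomers even though cytosolic ones hold. Late elution then says little about assembly until crosslinking has been established for that compartment.

These samples were unfixed and kept in digitonin, so the enzyme never needed crosslinks to stay whole. Its early peak in the controls fits that. I have no fixation to titrate, and I can do the ordinary comparison.

1. I will fit log mass against elution volume for the standards and mark the void. Bound detergent and lipid add size, so my masses will be approximate.
2. I will define the intact window from the controls, covering the enzyme at around 1 MDa and any resolved supercomplexes, and apply it to both lines.
3. For each subunit in each replicate, I will divide the signal in that window by its total across all fractions. This gives its assembled share.
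4. I will also compare the intact-window signal after normalizing for loading, because unassembled subunits may be degraded and the share alone could hide that loss.
5. I will compare each late peak's apparent mass with the monomer mass to distinguish likely free subunits from subassemblies, then see whether the affected proteins belong to one structural module.
6. I will summarize the difference between lines with its variation across replicates, and look at the other respiratory complexes to judge how specific it is.

If the intact signal is consistently lower, I will tell her that the knockout yields less intact Complex I, consistent with impaired assembly or stability. Restoring the gene would be the usual next experiment to tie that effect to the missing factor.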